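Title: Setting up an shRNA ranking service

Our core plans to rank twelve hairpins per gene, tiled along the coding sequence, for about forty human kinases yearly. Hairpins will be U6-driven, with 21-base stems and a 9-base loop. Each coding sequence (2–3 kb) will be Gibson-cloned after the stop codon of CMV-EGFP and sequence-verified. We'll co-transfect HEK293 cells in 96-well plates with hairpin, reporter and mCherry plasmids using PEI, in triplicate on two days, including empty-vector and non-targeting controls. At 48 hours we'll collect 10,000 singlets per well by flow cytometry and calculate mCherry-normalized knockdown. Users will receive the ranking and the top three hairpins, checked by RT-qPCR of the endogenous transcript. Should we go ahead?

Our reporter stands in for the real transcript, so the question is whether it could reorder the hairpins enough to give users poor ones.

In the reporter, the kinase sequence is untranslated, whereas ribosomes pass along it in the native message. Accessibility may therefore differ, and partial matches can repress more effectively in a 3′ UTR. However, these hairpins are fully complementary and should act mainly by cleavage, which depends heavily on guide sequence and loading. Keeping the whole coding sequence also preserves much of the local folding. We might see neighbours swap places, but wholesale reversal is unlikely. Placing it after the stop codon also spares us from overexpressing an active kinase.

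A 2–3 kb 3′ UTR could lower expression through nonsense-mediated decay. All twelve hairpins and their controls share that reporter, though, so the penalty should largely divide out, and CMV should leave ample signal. What would not divide out is an effect that depends on where each hairpin binds. Does a cut 3 kb downstream silence EGFP as promptly as one beside its stop codon? Both leave a capped, complete reading frame, and the longer remnant may go on being translated while it is degraded. Cryptic polyadenylation could also yield fluorescent messages that lack the distant sites altogether. Either would make distant hairpins look weak, although they might work well on the native transcript.

I can't say how large the bias would be, but tiling builds it into our ranking. Normalizing to mCherry cannot remove it, and checking three winners by RT-qPCR cannot recover good hairpins that we rejected.

I would replace each long reporter with overlapping fragments of about 400–650 bp, cloned separately just after EGFP. We should rank each hairpin on its own fragment, against that reporter's own controls, and then validate the top three as planned.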